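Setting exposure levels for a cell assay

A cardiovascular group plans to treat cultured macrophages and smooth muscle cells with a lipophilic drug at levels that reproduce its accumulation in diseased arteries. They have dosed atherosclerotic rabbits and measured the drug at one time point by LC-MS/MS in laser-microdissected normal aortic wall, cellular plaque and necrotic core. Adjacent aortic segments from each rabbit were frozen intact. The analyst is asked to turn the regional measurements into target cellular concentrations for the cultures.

The usual approach is to adopt each regional mean as a target, but this assumes that microdissection recovers the drug fully everywhere. Recovery may be low and may differ severalfold between plaque and wall, so the cells that should receive more drug could be given less. Even excellent calibration curves offer no protection. Standards spiked at extraction experience neither the earlier handling nor the tissue binding of the administered drug.

The targets should therefore rest on a separate homogenate comparison for each tissue.

1. Separate cellular plaque from normal wall by hand in the adjacent segments, trimming carefully. Homogenize and assay each, keeping the results paired by rabbit.
2. Measure how well the drug survives in both matrices during realistic handling, and limit further exposure to room temperature.
3. Within each tissue, divide every rabbit's microdissected concentration by its homogenate concentration. Average the logarithms of these ratios and back-transform to obtain the recovery factor f and its confidence limits.
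4. Divide the microdissected values by their own tissue's f. The plaque-to-wall ratio becomes the raw ratio × f(wall) / f(plaque). Resampling whole rabbits carries the uncertainty of both factors into the result.
5. For necrotic core that cannot be isolated by hand, provisionally use the plaque factor. Declare that choice, and recalculate with plausible higher and lower values.
6. Graph both measurements by tissue before and after scaling. Disagreement that still follows a pattern argues against a constant factor.
7. Choose culture targets that span the corrected ranges, and record which were derived from scaled values.

The reference is approximate, since bulk plaque and a captured patch differ anatomically. Unequal recovery is also thinly documented across drugs, so let the paired samples decide. If the methods agree, keep the original means. If both tissues are equally low, their ratio holds, but the absolute targets still need scaling.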